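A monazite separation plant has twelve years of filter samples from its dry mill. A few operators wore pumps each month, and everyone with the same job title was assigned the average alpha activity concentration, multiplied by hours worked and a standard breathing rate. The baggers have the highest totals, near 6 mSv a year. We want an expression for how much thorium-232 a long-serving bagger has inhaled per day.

Measure thorium in the baggers' urine or lungs. Filter estimates multiply assumptions about coarse-dust capture, similarity between colleagues and breathing rate, so they can run severalfold low. Verify all three.

The body responds to what was actually inhaled. Retention and excretion scale with intake I, so a measurement is M = B + Im. Here B is background in unexposed controls, and m is the ICRP Type S (slow absorption) prediction for 1 Bq/day over that worker's service. Hence I = (M − B)/m, in Bq/day. Confirm detectability, repeat the measurement, and compare with air estimates covering the same years.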